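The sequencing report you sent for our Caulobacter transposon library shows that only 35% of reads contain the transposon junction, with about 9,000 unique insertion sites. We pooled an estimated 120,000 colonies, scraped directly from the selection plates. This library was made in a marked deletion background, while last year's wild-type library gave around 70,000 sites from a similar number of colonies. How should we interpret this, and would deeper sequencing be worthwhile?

The library probably has low complexity, so deeper sequencing is unlikely to help. A 35% junction rate costs depth but rarely explains an eightfold drop in sites.

- Most likely, many colonies lacked insertions. Check whether the deletion marker gives cross-resistance to your selection, plate the parent alone, and test 20 to 30 pool colonies by transposon and backbone PCR. Background growth calls for tighter selection or another marker.
- If nearly all carry genuine insertions, suspect siblings from long mating or outgrowth, and rebuild from shorter, independent matings.
- Alternatively, the sequencing prep was bottlenecked, which more input DNA and fewer PCR cycles would fix.

First, subsample the existing junction reads. If unique sites plateau, skip resequencing. If the colonies check out, try a fresh prep before rebuilding.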